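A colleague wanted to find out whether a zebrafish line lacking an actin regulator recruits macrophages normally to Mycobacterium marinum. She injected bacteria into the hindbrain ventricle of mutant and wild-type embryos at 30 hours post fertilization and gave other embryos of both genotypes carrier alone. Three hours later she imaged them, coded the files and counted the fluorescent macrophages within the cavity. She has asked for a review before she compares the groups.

The thing to ask about any cavity count is whether the recruited cells actually end up in the cavity. In the otic vesicle, that depends on age. An interior count works at 3 days post fertilization, but at 4 days macrophages enter less readily and cluster around the ear, so the nearby tissue has to be included. Her injections went into the hindbrain ventricle at 30 hours, where counting inside after three hours works. Her boundary is appropriate, and she needs no surrounding band.

She can proceed as follows.

1. Confirm that each stack covers the full depth of the ventricle and that cells appearing in several slices were counted once.
2. Finalize the counts while the files are still coded, using the same anatomical boundary for every embryo.
3. Decode the files and calculate the mean for each of the four groups.
4. Subtract the carrier mean from the infected mean within each genotype. This removes the contribution of cells already present or attracted by the injection wound.
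5. Compare the two net values, and report their difference with its uncertainty.

If the mutants fall short, further work is needed before she calls the defect specific to infection.

6. Compare total macrophage numbers, since an embryo with fewer cells has fewer to send.
7. Test an unrelated attractant, such as leukotriene B4. A normal response would argue against a general inability to migrate, but would not establish specificity.
8. Amputate the tail fins of uninfected mutants and wild types at 3 days, and count macrophages at the wound after four hours. A line can respond normally in one injury assay and poorly in another.
9. Restrict the conclusion to the stimuli she has tried.

Her existing counts are suitable for the question she asked.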